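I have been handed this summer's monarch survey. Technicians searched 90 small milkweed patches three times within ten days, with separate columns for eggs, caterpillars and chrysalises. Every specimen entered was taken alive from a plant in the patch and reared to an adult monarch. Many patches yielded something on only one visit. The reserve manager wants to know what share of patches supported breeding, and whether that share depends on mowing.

Every entry was reared to an adult, so each one proves that a living monarch was developing in that patch on that date. That settles whether I can merge the columns.

Merging causes trouble when some evidence can turn up at an empty site, as when old feeding damage is judged fresh or a call is placed on the wrong side of a boundary. Occupancy then tends to come out too high. I would have to grade each observation as ambiguous or unambiguous and give each sign its own true and false detection probabilities. Here, species, place and timing are confirmed for all three columns, which leaves no false rate to estimate.

I will therefore score a visit as 1 if any life stage was found and fit the ordinary occupancy model: z ~ Bernoulli(ψ) for breeding in a patch, and y ~ Bernoulli(z·p) for each visit, with mowing as a predictor of logit(ψ). Eggs are easy to overlook, and the detection probability p allows for that. I will check the fit and report both estimates with intervals.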